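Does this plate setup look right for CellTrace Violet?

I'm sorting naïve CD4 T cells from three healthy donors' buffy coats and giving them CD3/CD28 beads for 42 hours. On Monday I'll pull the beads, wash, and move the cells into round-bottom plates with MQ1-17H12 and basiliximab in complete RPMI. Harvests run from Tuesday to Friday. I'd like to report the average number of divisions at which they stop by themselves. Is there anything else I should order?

Order recombinant human IL-2, and add 31.6 U/mL together with your MQ1-17H12 (5 µg/mL) and basiliximab (1 µg/mL). Otherwise, expect starvation to leave too few cells by Thursday or Friday for a trustworthy plateau. It sounds self-defeating, since that is more IL-2 than the antibodies can handle, but when CD25 is blocked the cells survive better and still stop dividing on schedule. Take your estimate from those wells. This hasn't been widely replicated, so keep your original setup as a control, and cut the IL-2 if it increases mean division number on days when both are countable.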